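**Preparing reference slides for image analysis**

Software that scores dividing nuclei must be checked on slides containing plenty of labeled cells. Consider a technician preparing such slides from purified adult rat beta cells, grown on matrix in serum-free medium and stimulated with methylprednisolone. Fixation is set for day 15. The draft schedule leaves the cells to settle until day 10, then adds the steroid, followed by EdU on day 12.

Fix the first dose relative to seeding, and lengthen treatment to meet the fixation date. By day 6, untreated cells may no longer proliferate in response to glucocorticoids, however healthy they appear. The draft therefore risks nearly blank slides that say nothing about the steroid's activity.

Add 0.1–1 µM methylprednisolone on day 1, or by day 3 at the latest. Replace medium and steroid every three days, and supply 10 µM EdU on days 12–15. An early start does not use up the response, because cells continue entering the cycle through two weeks of exposure.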